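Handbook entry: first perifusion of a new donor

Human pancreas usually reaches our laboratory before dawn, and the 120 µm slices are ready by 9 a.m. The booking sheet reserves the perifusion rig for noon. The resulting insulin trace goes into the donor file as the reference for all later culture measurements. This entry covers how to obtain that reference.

A noon run comes only three hours after cutting, when the glucose response is still temporarily dampened. Book the following day instead.

1. Culture the slices for about 24 hours, because washing alone appears insufficient and a depressed reference inflates later comparisons.
2. Use coated, gas-permeable dishes at 30 °C, with up to three slices in 1 mL, to keep their centers oxygenated.
3. Replace the slice medium, including its protease inhibitors, every 8–12 hours to limit self-digestion.
4. Shake for 60–90 minutes in 3 mM glucose Krebs buffer at 37 °C, then flush for 90 minutes at 100 µL/min, so that basal release settles.
5. Sample each minute through 3, 16.7 and 3 mM glucose, then 30 mM KCl, to test both glucose sensing and depolarization-evoked release.
6. Normalize to mean basal insulin and compare curve areas within donors, since people differ widely.

The timing has only modest support, so run neighboring slices on both days when tissue allows. Keep the original slot for experiments on acute injury.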